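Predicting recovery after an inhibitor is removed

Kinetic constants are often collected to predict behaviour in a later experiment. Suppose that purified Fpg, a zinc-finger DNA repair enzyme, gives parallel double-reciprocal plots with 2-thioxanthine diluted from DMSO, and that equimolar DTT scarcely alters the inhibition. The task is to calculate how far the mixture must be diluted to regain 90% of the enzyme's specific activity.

Such a calculation assumes reversible binding, but these preparations inhibit Fpg irreversibly. A disulfide formed in the DMSO stock oxidises the finger's cysteines and expels zinc. The DTT result offers false reassurance, since at 10 mM compound an equal concentration of thiol does no better than roughly halve the rate of zinc loss.

Three measurements should therefore precede any arithmetic. First, follow zinc release with the indicator PAR at 500 nm, using 5 µM enzyme and 10 mM compound with and without 10 mM thiol. Include solvent and thiol-only blanks, calibrate with zinc sulfate, and compare k from fits to A(1 − exp(−kt)). Second, measure activity at 0.2 mM compound with and without 1 mM TCEP added ahead of the enzyme, alongside compound-free controls. This excess largely prevents inhibition. Third, analyse the stock for disulfide by LC-MS.

The expected outcome is zinc loss, protection by TCEP and a disulfide-bearing stock. On that evidence, abandon the dilution calculation and supply fresh enzyme after removing the inhibitor.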